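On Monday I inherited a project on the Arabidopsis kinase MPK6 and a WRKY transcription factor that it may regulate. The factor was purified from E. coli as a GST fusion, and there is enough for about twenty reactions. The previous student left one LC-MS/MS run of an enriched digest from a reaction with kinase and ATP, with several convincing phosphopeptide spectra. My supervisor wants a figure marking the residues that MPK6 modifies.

Most people would filter by localisation score and mark whatever survives, assuming bacterial protein starts out unphosphorylated. But host phosphorylation, contaminating kinases or carryover can all leave traces that enrichment makes visible. Up to about half of my sites might appear without MPK6. The evidence for that share is thin and laboratories disagree, so I need my own measurement.

First, I will set up three reactions with kinase and three without, all with ATP and the same substrate batch. I will spike in β-casein before digestion, keep enrichment, acquisition and searching identical, and inject the controls first. This comparison matters more than anything else I do.

Second, I will tally how often each site appears in each condition, pooling overlapping peptides. Background is sporadic, and the chance of missing it in n independent controls is (1 − p)^n, where p is its detection probability per run. At p = 1/3, even three controls miss it 30% of the time.

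Third, I will integrate each phosphopeptide's peak in all six runs, identified or not, divide by the spike signal, and compare the kinase-to-control ratio with replicate scatter.

Fourth, I will classify the sites. Those found reproducibly with MPK6 and absent from controls are kinase-dependent. Those present in controls but seemingly higher with MPK6 stay provisional until the areas confirm it. Unchanged ones cannot be attributed to it. My figure will show the control results for each.

Finally, I will test key residues by radiolabelled ATP incorporation into wild-type and alanine mutants, which counts only new phosphate, including substrate-only and kinase-only tubes. Inactive MPK6 will test for contaminating activity, and a no-ATP tube will reveal pre-existing background.

I will also check coverage and probe gaps independently, since MS can miss real sites. Site preference would need occupancy data, and claims about plants would need evidence from their cells.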